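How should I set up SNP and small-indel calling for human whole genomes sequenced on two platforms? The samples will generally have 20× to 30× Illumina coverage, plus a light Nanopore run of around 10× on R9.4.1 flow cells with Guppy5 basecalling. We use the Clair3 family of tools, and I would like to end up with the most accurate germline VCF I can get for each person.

Begin with Clair3 on just the Illumina reads. Feeding everything to Clair3-MP is tempting, but with Nanopore coverage that light, it nearly doubles the error at 20× Illumina and roughly triples it at 30×. Error here means 1 − F1. Calling from the short reads alone avoids that whole overall loss.

The balance changes with depth. For Illumina coverage between 10× and 30×, the joint pipeline beats Clair3 overall once you have at least as much Nanopore as Illumina. Even then, genome-wide indels stay worse above about 15× Illumina.

Not every lab gets the same result, so run a small benchmark first:

1. Choose a truth sample with your chemistry that the models were not trained on.
2. Thin one chromosome to your coverage.
3. Make Illumina-only and Nanopore-only calls with your best caller for each, then make joint calls.
4. Obtain separate SNP and indel F1 scores, overall and in your priority regions.
5. Divide the joint error by the lowest single-platform error, and resample if the ratio is near one.

Go with Illumina alone unless the ratio is under one for the variants and regions you need.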